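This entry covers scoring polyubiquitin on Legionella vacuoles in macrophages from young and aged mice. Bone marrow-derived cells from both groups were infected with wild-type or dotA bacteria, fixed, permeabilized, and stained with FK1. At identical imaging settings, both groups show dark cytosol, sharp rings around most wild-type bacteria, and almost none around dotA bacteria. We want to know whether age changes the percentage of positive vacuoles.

1. Check the background, because bright cytosol can hide rings. If it obscured the wild-type control, you would stain vacuoles isolated from a postnuclear supernatant. Labs disagree about such masking in U937 cells, and it is unconfirmed in Drosophila Kc167, so judge your own images.
2. Keep these cells intact, since both groups have dark cytosol and distinct controls.
3. Score at least 100 vacuoles per replicate, using dotA to define negative.
4. Compare ages directly. Roughly 65–80% of wild-type vacuoles are normally positive in these macrophages.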